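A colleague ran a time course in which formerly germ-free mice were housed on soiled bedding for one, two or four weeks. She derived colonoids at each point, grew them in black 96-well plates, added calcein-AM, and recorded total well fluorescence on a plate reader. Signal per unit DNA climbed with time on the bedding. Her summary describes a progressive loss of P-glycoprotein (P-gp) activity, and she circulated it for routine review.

Most people would first add inhibitor wells and normalize to them. That may leave the main problem untouched. With rate constants h for dye hydrolysis, p for pumping and d for passive escape, a simple model gives an inhibited-to-vehicle ratio of 1 + p/(h + d). Unless h is much smaller than d, rising esterase activity looks like a failing pump.

This matters because acquiring a microbiota can drive carboxylesterases up steeply while P-gp also rises. Her curve could climb during a gain in efflux. The reader also sums cells and lumens, and apical-in colonoids export into those lumens. Correcting for DNA addresses neither issue, so the trend does not show which way P-gp moved.

The summary should report increasing fluorescence, with hydrolysis and efflux unresolved. The repeat should go as follows.

1. Assay esterase and P-gp expression in cultures from every time point, along with initial calcein-AM hydrolysis per unit of lysate protein. Esterase induction is only a plausible explanation and may fade in culture. Use these results as a diagnostic, never as a divisor for the plate readings.
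2. Locate P-gp relative to an apical marker, then establish monolayers on permeable supports. Verify the barrier at every time point so that leakiness cannot pass for a trend.
3. Switch to rhodamine 123, which her reader can detect without any enzyme acting on it. Dose each side in separate inserts, with tariquidar or vehicle, and read timed samples from the receiving side against standards.
4. Convert each linear transport rate to permeability by dividing by support area and starting donor concentration. The efflux ratio is basolateral-to-apical permeability over apical-to-basolateral permeability, and it should approach one with tariquidar.
5. Plot inhibitor-sensitive efflux against weeks of exposure, with one point per mouse. Resolve any mismatch with apical P-gp abundance before describing a trend.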